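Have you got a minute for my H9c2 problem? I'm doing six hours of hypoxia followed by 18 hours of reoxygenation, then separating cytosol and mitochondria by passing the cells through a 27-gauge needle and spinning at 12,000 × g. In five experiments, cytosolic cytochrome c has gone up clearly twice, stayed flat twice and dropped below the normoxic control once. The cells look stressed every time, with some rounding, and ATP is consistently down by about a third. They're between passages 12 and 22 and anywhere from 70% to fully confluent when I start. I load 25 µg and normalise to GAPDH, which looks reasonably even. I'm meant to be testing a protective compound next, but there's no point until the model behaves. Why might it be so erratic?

My first suspect is the needle lysis. Your ATP drop is consistent, so the injury is probably more reproducible than the readout. I'd consider these causes, in order:

1. Shearing varies between samples. Too much breaks mitochondria and raises the control signal, while too little leaves cells intact, and even GAPDH won't reveal either at equal protein loading. Try digitonin instead, titrating about 25 to 200 µg/ml in isotonic buffer for five to ten minutes on ice at a fixed cell number. Choose the lowest concentration that releases GAPDH while leaving cytochrome c in the control pellet.
2. You may be losing the injured cells. Rounded cells wash off easily, and ruptured ones spill cytochrome c into the medium, which could explain the result below control. Pool floaters with attached cells and save the medium for LDH.
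3. Eighteen hours may be past the peak. Release often occurs early in reoxygenation, so compare 1, 3, 6 and 18 hours.
4. The starting cultures differ. Density affects oxygen consumption, and H9c2 cells change with passage and after reaching confluence. Seed a fixed number, start at 70 to 80%, and stay within about five passages from one early bank. Pre-equilibrate the hypoxic medium and keep its depth constant.

The quickest check is to reprobe your existing cytosols for citrate synthase and COX IV. If either tracks cytochrome c, you have mitochondrial breakage or carryover. Also see whether the flat and reversed runs had unusually strong control bands, and whether they were the confluent or late-passage ones.

Then split one batch of normoxic, reoxygenated and staurosporine-treated cells (1 µM, four hours) between needle and digitonin preparations. Fractionate fresh, blot both fractions, and normalise to total protein stain, since hypoxia can induce GAPDH.

I'd start the compound once three consecutive runs agree. If the blot still wanders, score release by cytochrome c and TOM20 immunofluorescence, or use ATP per cell and LDH as your main protection endpoints.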